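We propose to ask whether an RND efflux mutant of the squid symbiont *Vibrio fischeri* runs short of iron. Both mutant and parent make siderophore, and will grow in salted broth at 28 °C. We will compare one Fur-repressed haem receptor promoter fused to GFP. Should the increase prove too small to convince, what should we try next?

Review. Before seeking a larger signal, consider that it is produced by the very cells you have disturbed. A perturbation can act on the machinery of reporting and so misstate the process reported. Malaria screens, for instance, can miss useful drugs at doses that harm the host liver cells, possibly because those cells stop clearing damaged parasites from the count.

Your reporting step is transcription from one promoter. If efflux loss stimulates it by another route, a brighter fusion would merely amplify a false diagnosis of starvation.

This happens in efflux-deficient *V. cholerae* in LB, where the envelope stress regulator CpxR raises *hutA* while other Fur targets stay level. Iron rescue cannot discriminate, since iron, like removal of siderophore synthesis, turns Cpx off. In your species this is only a suspicion. Next, establish what else regulates your promoter, measure three Fur targets from other operons, and delete *cpxR* from both strains. Real shortage should raise several targets even without CpxR.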